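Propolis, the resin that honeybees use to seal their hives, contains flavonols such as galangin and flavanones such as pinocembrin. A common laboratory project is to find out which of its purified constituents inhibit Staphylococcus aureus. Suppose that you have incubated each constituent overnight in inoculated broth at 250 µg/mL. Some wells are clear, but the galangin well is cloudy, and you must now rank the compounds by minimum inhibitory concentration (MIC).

The cloudy well leaves galangin's MIC undetermined. Certain flavonols can suppress S. aureus over just one or two dilutions, losing their effect when the MIC is doubled or quadrupled. This behavior is documented only narrowly, and results vary among laboratories, so test for it in your strain.

1. Above all, dilute every constituent twofold from 512 to 8 µg/mL and examine each well. Retain the high doses, which flavanones and some flavonols need. Keep the solvent uniform.
2. Using cell-free blanks at each dose, calculate percent inhibition as 100 × [1 − (test − compound blank)/(solvent control − medium blank)].
3. Pursue any compound giving about 50% at any dose. Avoid pooling doses or forcing a sigmoid curve.
4. Retest over 2–512 µg/mL, or lower if the last dilution inhibits. Give the lowest concentration that consistently prevents growth, and name higher ones that fail.
5. Verify returning growth by repeating the series with hourly OD600 readings for 24 hours.

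Use a "greater than" MIC only when all dilutions grow. For a lone negative well, record just its concentration, incubation time and lack of inhibition.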